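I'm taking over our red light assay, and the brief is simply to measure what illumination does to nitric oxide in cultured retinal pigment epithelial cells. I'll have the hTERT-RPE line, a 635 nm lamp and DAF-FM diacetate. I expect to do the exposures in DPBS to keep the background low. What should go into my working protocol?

The first line has to specify what the cells will be fed. After an hour at 800 µW/cm², their signal goes up in pyruvate, holds steady with no substrate and goes down in succinate. If I grabbed any clear buffer, I could be choosing my answer without knowing it. Even unlit cells give only about a third of the pyruvate signal when unfed, and a sixth in succinate. I can't assign a cause to that, but I can plan around it.

I'll write in 8 mM sodium pyruvate. Glucose would be convenient, although I have no grounds to treat it as equivalent. My first plate will therefore hold pyruvate, plain DPBS and glucose, each both lit and under foil, with free DAF-FM in cell-free wells for each. I'll read straight away and after an hour, checking that raw shifts exceed the spread of that buffer's covered wells. Any claim about NO itself will need a second assay.

If glucose gives a rise that depends on cells, I'll keep it. If only pyruvate does, I'll use pyruvate.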